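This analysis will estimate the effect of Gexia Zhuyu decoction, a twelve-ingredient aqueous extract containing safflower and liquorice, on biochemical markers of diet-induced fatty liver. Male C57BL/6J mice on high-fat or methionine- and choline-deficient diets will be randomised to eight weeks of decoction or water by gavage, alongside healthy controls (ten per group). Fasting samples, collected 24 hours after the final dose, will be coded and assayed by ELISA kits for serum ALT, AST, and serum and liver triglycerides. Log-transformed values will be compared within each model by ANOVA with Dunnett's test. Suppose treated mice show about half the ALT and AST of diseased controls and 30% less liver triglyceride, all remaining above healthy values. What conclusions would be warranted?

Provided the adjusted confidence intervals exclude no effect, we will conclude that the decoction partially reduces biochemical liver injury and hepatic triglyceride accumulation in each model showing this pattern. Effects will be reported as geometric mean ratios against diseased controls, about 0.5 for ALT and AST and 0.7 for liver triglyceride. Because values remain above those of healthy mice, the result will be described as improvement without normalisation.

Randomisation, matched water gavage and coded assays allow the differences to be attributed to treatment. In principle, constituents such as safflower pigments could shift the readings without any change in the liver. To do so, they would have to persist at levels sufficient to halve two separate enzyme measurements. Sampling 24 hours after the final dose should leave little in serum, and dilution and ELISA washing reduce it further. Nor is lowered enzyme production a good explanation for the whole pattern, since triglyceride, a chemically unrelated marker measured in tissue, falls as well. An effect confined to the readings is therefore too unlikely to alter the conclusion.

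Agreement between the models would indicate benefit both in steatosis driven by excess dietary fat and in injury driven by methionine and choline deficiency. Serum triglyceride will be reported separately for each, since the deficient diet impairs hepatic lipid export. The supported claim will be that eight weeks of treatment roughly halves serum injury markers and lowers liver triglyceride by about 30% in these male mice.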